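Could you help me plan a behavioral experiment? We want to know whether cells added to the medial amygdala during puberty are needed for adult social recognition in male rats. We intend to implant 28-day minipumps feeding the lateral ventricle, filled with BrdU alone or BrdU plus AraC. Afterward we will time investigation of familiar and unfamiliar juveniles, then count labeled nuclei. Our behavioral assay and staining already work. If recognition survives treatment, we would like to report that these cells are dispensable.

That conclusion requires showing that AraC reduced new cells in the medial amygdala, and your design probably will not reduce them. Ventricular BrdU and AraC act mainly near the ventricles, even over four weeks, probably because they are cleared before traveling far. You could see normal recognition simply because the cells were untouched, with too little labeling to tell. The evidence is qualitative and sets no distance limit, so check this before starting the behavioral cohort.

First, assume that the pump misses your progenitors unless you know that they divide beside the ventricle.

Second, take BrdU out of the pumps and inject it intraperitoneally in both groups, once daily throughout treatment. The customary range is 50–200 mg/kg, although no dose is established for your purpose. Use the lowest that gives reliable counts without slowing growth. Injections catch only some divisions, so your counts will be relative.

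Third, and most important, run an AraC versus vehicle pilot with those injections. Good labeling does not mean that the inhibitor arrived. Count the medial amygdala and, as a positive control, the anteroventral periventricular nucleus. For each, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

Fourth, let the pattern decide. If counts fall in both regions, proceed. If they fall in neither, check the pump, cannula and dose. If they fall only in the control region, the pump works but probably misses your progenitors. You would then need local infusion, with its own validation, or a different target.

Finally, test recognition once you have demonstrated amygdala knockdown, and report its size alongside the behavior. Intact recognition would then show that the task tolerates that much loss. Impaired recognition after ventricular AraC could not be assigned to the amygdala alone, because several periventricular regions would also have lost new cells.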